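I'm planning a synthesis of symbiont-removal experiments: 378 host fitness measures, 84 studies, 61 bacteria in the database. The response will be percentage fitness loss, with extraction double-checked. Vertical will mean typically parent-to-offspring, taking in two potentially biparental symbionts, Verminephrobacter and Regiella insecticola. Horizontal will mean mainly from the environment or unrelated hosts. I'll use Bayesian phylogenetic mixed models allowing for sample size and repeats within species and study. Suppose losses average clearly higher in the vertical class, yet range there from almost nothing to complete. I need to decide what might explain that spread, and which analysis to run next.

The likeliest explanation is what the symbiont does for its host, so the next analysis should compare nutritional and defensive symbionts within the vertical class, then test a transmission-by-function interaction across the full dataset.

Hosts that rely on bacteria for amino acids or vitamins missing from sap or blood can fail completely without them. Removing a defensive symbiont may cost nothing when the enemy is absent. Both kinds pass from parent to offspring, so a wide range is expected.

Could counting the two potentially biparental symbionts as vertical create the spread? They are only two of 61 bacteria, both still pass from parents to offspring, and the model allows for repeated measures. They would have to supply nearly all the small losses, which is implausible given how common facultative, maternally inherited symbionts are. The classification can stay.

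I'll keep the same random effects and weighting, with host diet and type of fitness measure as covariates. Larger losses for nutritional symbionts, together with a fall in unexplained between-species variance, would support this explanation.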